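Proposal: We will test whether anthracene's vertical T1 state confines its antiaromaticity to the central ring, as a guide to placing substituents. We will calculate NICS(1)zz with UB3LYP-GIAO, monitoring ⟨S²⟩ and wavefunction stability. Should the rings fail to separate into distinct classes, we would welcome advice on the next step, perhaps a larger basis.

Review: A larger basis would be another repeat under the same approximation, and agreement among such repeats hides whatever that approximation contributes. Likewise, the network layer that best matches a brain region can hold across participants but shift when similarity is scored differently.

Here the functional goes untested, and you could discard a sound hypothesis because nonaromatic outer rings appear antiaromatic. UB3LYP is known to inflate T1 NICS(1)zz in small acenes by around 10–30 ppm over full π-space CASSCF, even with ⟨S²⟩ near 2, though the reason is not known.

Make the next step CASSCF-GIAO/6-311G(d), with fourteen electrons in fourteen orbitals, at the same geometry. If funds forbid it, add UHF-GIAO, whose error tends to have the opposite sign. Report rings with modest values on either side of zero as probably nonaromatic, quoting both.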